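A chlorine sitting where bromine belongs can be almost invisible by proton NMR. I've been reading that this swap can accompany deprotection of very electron-rich rings with hydrochloric acid, probably because acid releases the bromine and chloride then forms a chlorinating mixture.

Reloading the enzyme SOD1 with copper and zinc has a comparable catch. Activity returns in full, but free cysteines can be oxidised along the way. Possibly for that reason the protein can stop aggregating, which exaggerates the protection attributed to metal binding.

What I take from both is that handling can rewrite a molecule before we draw conclusions about it.

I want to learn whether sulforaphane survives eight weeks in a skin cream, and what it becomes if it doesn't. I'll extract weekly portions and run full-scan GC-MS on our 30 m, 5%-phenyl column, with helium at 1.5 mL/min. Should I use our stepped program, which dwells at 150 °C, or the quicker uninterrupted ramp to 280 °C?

My readout involves conditions capable of causing the very change I'm studying. The oven is my acid or copper, and 3-butenyl isothiocyanate is my altered molecule. With the quick ramp I might blame the cream for a degradation product made in the instrument, though I can't predict how much would form. The chemist can switch to hydrogen bromide so that exchange restores the product. I have no such return route, so I must prevent the reaction.

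Sulforaphane can decompose in the column itself, so I'll use the stepped program, holding 150 °C for at least 14 minutes and heating further only after it elutes. Short exposures matter much less, which lets me keep a 225 °C inlet at 20:1 split and a 290 °C transfer line. Before week one, I'll examine a pure standard's complete m/z 113 trace. Only when there is no broad hump just ahead of sulforaphane will I trust the sharp early peak as a measure of breakdown, aiming for under 1%.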